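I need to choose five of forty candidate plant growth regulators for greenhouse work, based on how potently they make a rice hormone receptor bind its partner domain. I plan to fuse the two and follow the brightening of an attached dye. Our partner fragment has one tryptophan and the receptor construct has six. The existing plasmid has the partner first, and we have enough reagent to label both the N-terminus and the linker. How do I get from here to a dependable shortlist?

Your shortlist will depend on having enough signal to fit potencies, so settle the construct first. I would put the receptor first and use only the N-terminal dye.

The dye brightens when binding relieves quenching by tryptophans that touch it. Your present plasmid puts the poorer source next door. A linker dye could darken the resting protein further, but if the dyes still quench each other after binding, the response can fall. Having spare reagent does not remove that risk.

1. Check on a structure or model that the receptor's tryptophans are accessible, since buried ones may contribute little.
2. Encode a short tag containing one amber codon, about eight flexible residues, the receptor, about fifteen flexible residues and the partner. End with a purification tag so that you recover full-length chains.
3. Begin with ATTO520. The preferences for dye and layout rest on one other domain pair in buffer, so make the reverse order and try another dye if you can.
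4. Measure fluorescence without ligand (F0) and with saturating natural hormone (Fsat), alongside matched solvent. Confirm that the reading has stopped changing.
5. Measure an equal concentration of sensor in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Calculate the ceiling, Fden/F0, and the released fraction, (Fsat − F0)/(Fden − F0).
6. A ceiling close to one calls for a different dye or position. A high ceiling with a small released fraction calls for better release, which you might seek by varying the spacer or linker.
7. Titrate the hormone and fit a four-parameter logistic curve to confirm saturation. Then titrate each candidate, with sensor-free wells to catch compound fluorescence.

Rank candidates by EC50 with confidence intervals, and retest close calls. Choose your replicate number from the measured Fsat/F0, which may be only tens of percent above baseline. The ceiling would badly overstate your working signal.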